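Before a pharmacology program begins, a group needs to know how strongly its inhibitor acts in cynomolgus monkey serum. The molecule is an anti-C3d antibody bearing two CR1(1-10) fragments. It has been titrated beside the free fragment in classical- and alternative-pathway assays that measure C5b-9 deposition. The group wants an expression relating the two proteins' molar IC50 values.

Write a separate equation for each pathway: IC50(fusion) = IC50(monomer)/(2g), where g is the gain per CR1 unit. Two independent units merely double the inhibitor concentration, giving g = 1. Classical convertases, built on C4b, behave roughly this way. Alternative convertases form on clustered C3b, where one bound unit probably holds its partner near another site. In human serum, this makes g about 3 to 6 and total potency 6 to 12 times the monomer's, which counting domains misses. Monkey values may differ, so solve g = IC50(monomer)/[2 × IC50(fusion)] for each pathway.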